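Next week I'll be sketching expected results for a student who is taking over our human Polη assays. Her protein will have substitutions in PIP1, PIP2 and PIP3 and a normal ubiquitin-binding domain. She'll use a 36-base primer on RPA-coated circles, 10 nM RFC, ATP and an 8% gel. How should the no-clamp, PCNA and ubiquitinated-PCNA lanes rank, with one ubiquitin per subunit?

Those lanes will differ in the state of the substrate as well as in the help on offer. When an enzyme can't accept the help, the altered substrate may be all it experiences. Here that means DNA carrying a clamp, which seems to make the primer end harder to reach. A sketch showing two equal lanes and a stronger third would have her troubleshooting a successful experiment.

Draw the most extension in the no-clamp lane, and less in both others, without promising an order between those two. The ubiquitin-binding domain only boosts Polη when at least one PIP box survives. Have her check that the no-clamp products are easily visible, and run wild type with the same reagents. It should improve with PCNA and improve again with the ubiquitinated form, while a good preparation of her mutant declines with both.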